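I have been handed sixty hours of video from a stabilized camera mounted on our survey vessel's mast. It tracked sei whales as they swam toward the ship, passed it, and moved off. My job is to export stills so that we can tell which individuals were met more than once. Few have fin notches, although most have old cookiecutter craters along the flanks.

Exporting only the moment each whale is abeam would serve fin outlines, but craters can stand out better obliquely, probably because their walls cast shade. I will therefore export the best readable still of each body region from each side and angle, however distant, with or without the fin. Focus and contrast alone will set the scar grade. Angle and fin visibility will enter a separate fin grade that cannot disqualify a scar image. The advantage is only qualitatively known, so I will follow familiar craters through several passes to see where they become unreadable.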